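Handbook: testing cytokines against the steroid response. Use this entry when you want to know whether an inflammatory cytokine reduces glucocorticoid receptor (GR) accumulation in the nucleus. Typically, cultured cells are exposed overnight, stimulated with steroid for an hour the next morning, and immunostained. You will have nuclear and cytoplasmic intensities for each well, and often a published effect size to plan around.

1. Write out what each medium contains, in your protocol and the published one. An effect size belongs to its schedule, and "sustained" treatment may include the steroid hour.
2. Add the cytokine again with the steroid. This matters most, because inhibition that takes all night to develop can be undetectable after an hour in steroid-only medium. With 5 ng/mL IL-1β and 10 nM dexamethasone in lung epithelial cells, expect about 70% of the steroid-only nuclear signal with continuous exposure, and about 100% with either phase alone.
3. Run steroid with cytokine before, during, in both phases and in neither, plus vehicle and cytokine-only controls. Change all media identically so that handling cannot explain a difference.
4. Set steroid alone to 100 in each experiment and calculate (both − before) − (during − neither). A negative value indicates more than additive inhibition.
5. Report each compartment and total GR, because receptor loss can resemble impaired transport.
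6. Vary the washout interval if persistence matters. The evidence is narrow, and other cytokines or longer exposures may leave lasting effects.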